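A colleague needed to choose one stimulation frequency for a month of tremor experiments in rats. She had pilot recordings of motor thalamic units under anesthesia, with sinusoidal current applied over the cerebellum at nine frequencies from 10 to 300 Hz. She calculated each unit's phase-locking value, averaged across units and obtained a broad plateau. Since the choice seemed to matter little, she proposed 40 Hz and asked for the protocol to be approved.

The frequency should not be chosen from this curve yet, because the score may have flattened its peak. Cerebellar stimulation often locks thalamic spikes to two phases half a cycle apart, probably because differently oriented Purkinje cells respond to opposite current directions. Those spikes cancel in the ordinary phase-locking value, and this tends to happen most at the frequencies that entrain best.

She should plot phase histograms for every unit at all nine frequencies. From each set of N spike phases θ, she should compute PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|, in which doubling brings opposite peaks together. A unit counts as responsive when the larger value exceeds a conservative 4.2/√N.

She can then plot the fraction of responders and both tuning curves, keeping the curves separate because PLV2 needs peaks half as wide to give the same score. Before choosing, she should exclude residual stimulus artifact and see whether the ranking survives a different cutoff. Tuning under anesthesia may not carry over, so the choice needs confirming in awake rats.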